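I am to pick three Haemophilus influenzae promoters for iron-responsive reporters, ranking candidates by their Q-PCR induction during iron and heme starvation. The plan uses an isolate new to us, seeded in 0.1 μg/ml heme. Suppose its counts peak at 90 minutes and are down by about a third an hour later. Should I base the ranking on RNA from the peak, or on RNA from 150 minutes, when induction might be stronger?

The peak tempts me, but in some strains seeded this way, RNA yields are already too erratic for Q-PCR by then. I could end up ranking noise. Before choosing either time, I'll compare 0.1 and 2 μg/ml seed heme in triplicate, checking yield, spike-in recovery and hitA/gyrA against replete controls, and counting through 210 minutes. The richer seed keeps sensitive strains viable and their transcript data consistent. If extraction is steady but my usual seed gives scattered RNA, I'll switch to 2 μg/ml, then rank at a time with reproducible induction.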